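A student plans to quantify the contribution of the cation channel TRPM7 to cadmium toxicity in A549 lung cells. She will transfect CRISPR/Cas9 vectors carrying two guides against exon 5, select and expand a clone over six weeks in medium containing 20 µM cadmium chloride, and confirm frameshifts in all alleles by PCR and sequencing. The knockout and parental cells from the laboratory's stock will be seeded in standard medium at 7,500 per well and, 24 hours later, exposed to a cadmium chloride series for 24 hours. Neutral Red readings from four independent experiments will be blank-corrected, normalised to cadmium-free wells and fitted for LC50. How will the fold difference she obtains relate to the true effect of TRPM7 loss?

An LC50 ratio measures the effect of a gene only if the two lines are otherwise alike. Cadmium tolerance depends on uptake, but also strongly on metallothionein and glutathione, which bind the metal inside the cell. Prolonged exposure raises these defences and favours cells that are already resistant.

Here, only the knockout spends six weeks in 20 µM cadmium, while the parental cells come from unexposed stock. One day in standard medium will not erase that history, because induced protection can last for days and selected genetic or epigenetic changes much longer. Sequencing confirms the edit without showing that it caused the resistance, and four experiments simply remeasure the same clone.

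Her fold difference will therefore probably overstate any protection from TRPM7 loss, and could be substantial even if the channel contributes nothing. The two effects cannot be separated from these data.

She should derive several knockout clones without cadmium, compare them with non-targeting control clones handled identically, and check that re-expressing TRPM7 restores sensitivity.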